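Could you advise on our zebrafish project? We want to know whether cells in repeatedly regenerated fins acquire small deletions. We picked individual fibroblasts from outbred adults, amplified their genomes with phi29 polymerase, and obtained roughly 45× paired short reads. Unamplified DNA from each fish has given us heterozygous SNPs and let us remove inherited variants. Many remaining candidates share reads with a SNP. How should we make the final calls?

Reads from genuine deletions often look like reference after mismapping or mis-clipping, so insisting on flawless SNP linkage sacrifices nearly a third of them. Among candidates with two or more supporting reads, forgive one dissenting read on the deleted haplotype, but no deletion reads on its partner.

Then control chimeras cell by cell. Calculate T(c) as candidates with support c per position with c phaseable reads. Fit a constant plus an error term, E(c) = k2·exp(−k3(c−2)), keeping all parameters nonnegative. Accept calls from the lowest support at which ΣE/ΣT, summed upward, falls below 0.1.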